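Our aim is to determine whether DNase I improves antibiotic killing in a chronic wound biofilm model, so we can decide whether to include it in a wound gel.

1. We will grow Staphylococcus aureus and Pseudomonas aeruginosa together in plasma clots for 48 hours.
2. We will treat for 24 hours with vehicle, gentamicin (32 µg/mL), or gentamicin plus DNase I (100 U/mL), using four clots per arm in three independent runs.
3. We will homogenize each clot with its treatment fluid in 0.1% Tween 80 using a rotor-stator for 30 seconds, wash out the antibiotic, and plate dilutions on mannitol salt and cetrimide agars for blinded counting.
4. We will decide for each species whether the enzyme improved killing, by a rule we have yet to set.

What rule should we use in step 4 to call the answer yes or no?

The obvious rule is a set drop in colony counts when DNase is added to gentamicin, so I need to know whether a colony means the same thing in both arms. Plate counts track survivors well when cells are separate, as in broth. Here they sit in aggregates held together by fibrin and extracellular DNA, and a clump of a hundred living cells gives one colony.

Thirty seconds of rotor-stator treatment in Tween should break up the clot, but I doubt it will separate all the microscopic clumps. DNase may loosen those, and it is present in only one arm. If it improved killing tenfold while also splitting surviving clumps into ten times as many pieces, the counts would match and we would discard a useful enzyme. The bias could differ between species too, since Pseudomonas relies heavily on DNA in its matrix while S. aureus also binds fibrin.

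Other worries look smaller. Homogenizing each clot with its fluid means that cells merely released from the biofilm cannot be mistaken for killed cells. Washing deals with gentamicin carryover, and blinding deals with counting bias. Selective agars may miss injured cells, but both gentamicin arms face that loss.

I think unequal clumping is a serious enough risk that no threshold alone would make a negative answer trustworthy, though I cannot predict its size. I would therefore give every washed homogenate the same brief digestion with DNase and a fibrin-degrading enzyme, long enough that microscopy shows mostly single cells in all arms. I would also add a DNase-only arm, to show whether the enzyme shifts counts without antibiotic.

With those changes, I would calculate the difference in mean log counts between gentamicin and the combination within each run, treating the three runs as the replicates. For each species, call it yes if the extra reduction averages at least one log, its 95% confidence interval excludes zero, and it exceeds any reduction from DNase alone. Call it no if the interval lies wholly below one log, which I take as a reasonable minimum benefit for a gel ingredient. Anything else is unresolved.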